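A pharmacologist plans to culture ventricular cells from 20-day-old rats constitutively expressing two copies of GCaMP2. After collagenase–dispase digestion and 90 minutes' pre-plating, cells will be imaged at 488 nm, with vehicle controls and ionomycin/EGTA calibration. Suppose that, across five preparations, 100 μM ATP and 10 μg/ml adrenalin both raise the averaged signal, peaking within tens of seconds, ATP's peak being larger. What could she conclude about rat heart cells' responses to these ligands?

My first thought is that GCaMP2 binds calcium and has been present throughout these cells' lives. To create or reverse this result, though, it would have to distort one ligand's response far more than the other's. Heart cells already have substantial calcium buffering, so I'd expect modest blunting at most. The sensor responds within a fraction of a second, much faster than these peaks, and ionomycin/EGTA calibration will show whether it approaches saturation.

Next I consider the preparation. Collagenase and dispase can clip surface proteins, but receptors turn over in culture, and both responses are evidently present. Pre-plating removes many fibroblasts while leaving some non-myocytes, which often respond strongly to ATP. They could contribute appreciably to its larger average, which limits claims about myocytes specifically but still leaves a response of heart cells.

Then I look at the additions. ATP can acidify solutions and bind divalent ions, but 100 μM does little in buffered medium with millimolar calcium. Adrenalin oxidises, yet a fresh solution at roughly 55 μM will lose little within a minute. Vehicle controls cover the disturbance of pipetting and the effects of 488 nm illumination, while ionomycin and EGTA come after the measurements. I see nothing there likely to manufacture these rises.

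I think she can conclude that both ligands raise cytosolic calcium in these cultured rat ventricular cells within tens of seconds, with ATP giving the larger averaged peak at the concentrations tested. That fits purinergic and adrenergic signalling, and the sensor gives no good reason to doubt it. Comparing potency would require concentration–response curves, and assigning the responses to myocytes or particular receptors would require identified single-cell traces and antagonists.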